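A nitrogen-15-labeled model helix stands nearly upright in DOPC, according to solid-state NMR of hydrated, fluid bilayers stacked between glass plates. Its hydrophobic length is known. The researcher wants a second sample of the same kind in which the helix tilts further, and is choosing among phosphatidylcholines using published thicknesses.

The spectrum reports orientation relative to the membrane normal. A helix of hydrophobic length L, tilted by θ, spans L cos θ. Matching a hydrophobic thickness d below L gives θ ≈ arccos(d/L), so thinner membranes favor more tilt.

Published thicknesses can mislead in nanodiscs, where confinement may stretch and thin a long, high-melting lipid. These extended stacks have no scaffold setting their area, so the values are appropriate. Use a shorter lipid such as DLPC, keep it hydrated and fluid, and remeasure. Local lipid adjustment may make the tilt smaller than predicted.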